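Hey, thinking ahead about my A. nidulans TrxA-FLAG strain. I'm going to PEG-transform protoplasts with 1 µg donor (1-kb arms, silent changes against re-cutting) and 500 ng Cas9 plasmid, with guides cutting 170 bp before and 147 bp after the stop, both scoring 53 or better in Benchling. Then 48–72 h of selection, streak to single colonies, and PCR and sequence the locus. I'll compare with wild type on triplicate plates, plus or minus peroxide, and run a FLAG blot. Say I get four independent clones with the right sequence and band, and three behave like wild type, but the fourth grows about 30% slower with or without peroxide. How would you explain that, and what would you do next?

Each transformant comes from its own protoplast, which has been through wall digestion, PEG, Cas9 exposure and regeneration. Along the way it can pick up a mutation, a chromosome change or an ectopic copy of the donor or plasmid. Sequencing trxA and blotting for FLAG confirm the edit, but say little about the rest of the genome.

All four clones carry the same tagged allele, so a defect caused by the tag should appear in all four. The slow one most likely has an unrelated change of its own. Its deficit is also the same with and without peroxide, whereas weakened TrxA should make it disproportionately peroxide-sensitive. An off-target cut is possible, but you don't need to identify the cause to move on.

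I'd conclude that TrxA-FLAG supports normal growth and peroxide resistance under your conditions. Freeze the three normal clones, use one as the working strain, and confirm key results in a second. Record the fourth and set it aside, since backcrossing or sequencing it wouldn't change that choice.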